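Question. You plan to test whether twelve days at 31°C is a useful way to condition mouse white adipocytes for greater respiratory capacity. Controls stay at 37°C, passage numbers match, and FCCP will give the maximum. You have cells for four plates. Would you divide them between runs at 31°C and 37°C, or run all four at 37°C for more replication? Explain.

Model answer. The second design imposes one inherited setting on groups prepared differently. Such a setting can sit nearer one group's working range and undervalue the other, a bias that replication cannot remove. Gait analysis has a similar difficulty: a fixed time window for measuring how strides diverge captures only part of one signal's rise, yet runs into another's plateau.

Here 37°C matches the controls' history, so a useful conditioning method could be rejected.

I would divide the plates. Cool-adapted adipocytes show about 2.5-fold higher basal respiration at either temperature, but their higher maximum, clear at 31°C, can disappear at 37°C. The limiting factor is unknown. Matching maxima at 37°C would therefore prove neither that capacity was unchanged nor that adaptation had consumed the reserve. Put both groups on every plate, run two plates at each temperature after about 90 minutes of equilibration, and compare background-corrected, DNA-normalized maxima within each temperature.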